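A test built around strong responses tends to report weak ones as nothing at all. In the fruit fly intestine, the standard genetic indicator of a signal called Notch marks maturing cells clearly and leaves stem cells blank. The stem cells do receive the signal, only faintly. A more sensitive indicator shows it, and suppressing Notch removes it. What looked like on and off is really high and low.

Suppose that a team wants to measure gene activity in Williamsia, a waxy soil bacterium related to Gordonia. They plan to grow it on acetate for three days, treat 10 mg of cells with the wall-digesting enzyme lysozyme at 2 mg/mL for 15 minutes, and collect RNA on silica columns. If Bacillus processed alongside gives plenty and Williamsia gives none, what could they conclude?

Here too, the easy case sets the standard, so a modest response could go unseen. Bacillus is the brightly marked cell, and Williamsia may be the stem cell. The tempting verdict, that lysozyme is useless against it, would outrun the evidence, which concerns just one dose. But whereas fly researchers need a keener detector, this team would need to release more RNA.

Gordonia and Rhodococcus suggest how. Despite their wax, they yield reliably to concentrated lysozyme followed by a silica column, while steel beads, or the enzyme followed by TRIzol reagent, mostly fail to deliver intact RNA. Whether Williamsia behaves likewise needs checking. The team should give fresh pellets 100 µL of 40 mg/mL lysozyme, free of detergent, for an hour at 37 °C, then use the column. Sharp ribosomal bands on a gel, absent from a matched sample without enzyme, would show that the first treatment was merely too gentle.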